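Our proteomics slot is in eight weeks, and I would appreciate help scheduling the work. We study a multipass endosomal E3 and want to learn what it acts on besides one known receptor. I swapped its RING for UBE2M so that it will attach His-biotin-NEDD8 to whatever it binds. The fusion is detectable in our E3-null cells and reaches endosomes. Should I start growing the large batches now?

Hold the large batches until you have seen NEDD8 transfer. Expression and localization do not establish activity, and a fusion carrying the entire membrane region can be almost silent.

In weeks one to three, clone two cytosolic alternatives without the RING. Fuse UBE2M to the minimal candidate substrate- or ubiquitin-binding domain, and separately to that domain plus its adjacent binding region. Such pieces can reach membrane-anchored targets.

In week four, test both beside your current fusion and unfused E3, all with tagged NEDD8 in the null cells. Blot for the fusions, bulk conjugates and modified receptor. A construct earns a place only by increasing both kinds of labeling. Protect this week above all, because the case for short fragments rests on one ligase, and they may miss recognition inside the membrane.

In weeks five to seven, expand up to two passing constructs, alongside UBE2M-only and binding-defective controls. Purify over nickel and then streptavidin. After the run, look for your receptor, and treat other hits as provisional until the intact E3 is shown to bind and ubiquitinate them.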